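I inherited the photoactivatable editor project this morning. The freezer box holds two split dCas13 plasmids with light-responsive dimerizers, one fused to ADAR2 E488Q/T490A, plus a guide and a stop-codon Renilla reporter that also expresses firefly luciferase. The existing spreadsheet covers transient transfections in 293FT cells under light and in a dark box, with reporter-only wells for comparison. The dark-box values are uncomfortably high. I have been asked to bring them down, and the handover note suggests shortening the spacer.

Shortening the spacer assumes that the guide causes the leak, and nothing in this spreadsheet tests that. The deaminase is intact, so darkness cannot turn it off. At these expression levels, a hyperactive version could be repairing Renilla with no guide at all. I expect that to be most of the background, with the guide adding a sliver.

I need intermediate conditions. I will plate reporter alone as R, add the deaminase half for A, add the targeting guide for G, and run the complete editor dark for D and lit for L. I will divide Renilla by firefly throughout and check that deaminase expression matches.

That gives me A−R for editing without a guide, G−A for what the guide adds, and D−G for reassembly. They will be rough, since the parts can interact. I also want G with a non-targeting guide, and A with the deaminase on an unrelated protein. If that fusion restores Renilla too, Cas13 is unnecessary for that leak.

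My deciding number is (A−R)/(D−R). If it is large, my main job is comparing wild-type, E488Q and the double mutant. I had thought of T490A as a calming mutation, but E488Q/T490A tends to push up both lit and dark signals. I will keep whichever has the best L/D with usable editing, and ignore the flattering L/R. I can try less plasmid too, though I do not know that it will help.

My expectation rests on evidence from a single overexpressed reporter, so I will follow the numbers. Substantial G−A sends me to the guide, and substantial D−G sends me to the split site or dimerizer.

Afterward I will tile spacer lengths and mismatch positions under both conditions, keeping 50-nucleotide designs because they may edit better. Last, I will sequence RT-PCR products and divide the guanosine peak by the combined adenosine and guanosine peaks.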